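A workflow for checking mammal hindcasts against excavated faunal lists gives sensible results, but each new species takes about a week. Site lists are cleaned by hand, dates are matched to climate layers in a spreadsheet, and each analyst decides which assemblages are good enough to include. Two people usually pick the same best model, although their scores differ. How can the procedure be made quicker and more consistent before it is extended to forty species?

Build one shared, cleaned assemblage database and run every species through the same script. Most of the week goes on work that concerns sites and only needs doing once. The differing scores probably come from inclusion decisions, which you can confirm by having two analysts score an identical site list.

1. Keep the raw lists untouched, and create linked tables of sites, assemblages, dates and taxa. Put synonyms and corrections in lookup files, so that each fix carries over to every species.

2. Have the analysts turn their judgement into written rules. Reasonable starting points are secure stratigraphy, coordinates accurate to one grid cell, and a calibrated age range no wider than two climate time steps. Grade assemblages as good, usable or excluded, without seeing model predictions.

3. Define absence separately. Count a missing species only where the assemblage is large enough, perhaps 100 identified specimens, and recovery was suitable. Small mammals need sieved deposits, so set rules by body size.

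4. Script the date matching. In R, rcarbon handles calibration and terra extracts the predictions. Draw a few hundred ages from each calibrated distribution and score against the corresponding layers, which carries dating uncertainty into the result.

5. Fix the metrics and threshold rule in advance, count each grid cell once per time slice, and bootstrap by site. Produce a standard report using both the strict and the lenient dataset, with presence and absence counts for each. Use the pair to check that the model ranking holds, without expecting the strict set to score better. If species-poor assemblages lie disproportionately in areas predicted unsuitable, dropping them removes easy absences along with missed presences, so specificity and AUC can fall while sensitivity rises. This may vary by species, so have the script compare suitability at kept and dropped sites.

6. Pilot the script on three or four finished species, including a rare one. Have two people independently grade the same 30 to 50 assemblages, and tighten any rule they disagree on. Then freeze a version of the data and code for all forty.

Allow a few weeks for setup, after which each species should take hours. Keep expert review for flagged cases, such as doubtful identifications or wild versus domestic forms, and log each decision. If the best model changes between the strict and lenient datasets, report the choice as unresolved.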